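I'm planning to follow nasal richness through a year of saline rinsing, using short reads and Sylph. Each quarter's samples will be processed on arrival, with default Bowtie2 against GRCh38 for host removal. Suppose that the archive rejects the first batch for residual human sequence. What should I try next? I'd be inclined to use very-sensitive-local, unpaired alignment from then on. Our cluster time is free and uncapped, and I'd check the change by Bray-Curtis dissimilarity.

The usual objection to sensitive alignment is its computing cost, which your allocation takes care of. What catches my eye is that you would change a screening rule midway, then validate it with a different measure from the one you care about. Measures weighted by abundance mostly follow the common members of a collection. Many rare members can drop out of sight while those measures hardly stir.

In your study, Bray-Curtis would report little change while the later quarters lost rare species to the filter. You could easily conclude that rinsing depletes the nasal community. It isn't known how much of such a drop reflects bacterial reads mistaken for human, and how much reflects false species rightly removed.

The size is known from experience with nasal samples: plan for Sylph richness to fall by about two-thirds, even if the reads have already been through default Bowtie2. You can adopt the stricter filter, but apply it to every quarter, including the first. Hold the input reads under controlled access and make two versions against T2T-CHM13, one default end-to-end and one very-sensitive-local with mates unpaired, keeping only complete pairs. Profile them identically and compare richness, Shannon diversity and evenness sample by sample. Send the sensitive version to the archive, and report the year's trend under each filter.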